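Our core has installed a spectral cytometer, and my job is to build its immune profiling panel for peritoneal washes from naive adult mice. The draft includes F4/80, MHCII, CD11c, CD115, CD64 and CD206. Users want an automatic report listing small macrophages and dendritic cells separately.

These profiles arise from two lineages sharing surface markers: resting peritoneal F4/80-low MHCII+ CD115+ CD11c+ cells include both monocyte-derived macrophages and apparent conventional dendritic cells. Assigning them by CD115 would inflate my macrophage count at the dendritic cells' expense, and CD64 and CD206 cannot settle the matter. I will therefore surface stain cold, fix, permeabilize and add RELMα, gated against a matched fluorescence-minus-one control. Within that subset, positives count as macrophages and negatives as dendritic cells. The evidence is thin, so I would confirm doubtful assignments through Flt3L dependence.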